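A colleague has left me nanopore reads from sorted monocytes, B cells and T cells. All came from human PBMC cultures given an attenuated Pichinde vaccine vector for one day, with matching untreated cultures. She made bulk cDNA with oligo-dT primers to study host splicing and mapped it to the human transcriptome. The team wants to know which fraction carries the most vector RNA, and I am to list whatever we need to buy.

We probably need to buy nothing. Pichinde RNAs have no poly(A) tails, which makes virus-specific primers look essential, but oligo-dT copies these RNAs all the same. Internal priming might explain it, although the mechanism is unsettled. Remaking her cDNA would mean paying for reads that are likely sitting in her unmapped pile.

I'll add the vector's NP, GP, L, Z and transgene coding sequences to the reference and remap every library. For each fraction, I'll divide vector reads by total mapped reads and multiply by a million. Untreated cultures should be blank, and I expect monocytes to stand well above the lymphocytes.

Bulk reads blend the number of positive cells with the load per cell, so I can't report a percentage infected. Nor does finding RNA prove productive infection.

The evidence that oligo-dT performs as well as specific primers on nanopore is thin. If the monocyte signal is poor, I'll check for infection independently by flow cytometry. Custom primers go on the shopping list only if that shows infection the reads have missed.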